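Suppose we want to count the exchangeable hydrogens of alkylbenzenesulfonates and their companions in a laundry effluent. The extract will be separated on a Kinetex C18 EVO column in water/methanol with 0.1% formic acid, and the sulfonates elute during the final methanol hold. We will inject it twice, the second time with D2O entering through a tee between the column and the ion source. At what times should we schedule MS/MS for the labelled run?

Start from what sets a retention time: the partitioning of a compound between the stationary phase and the eluent inside the column. When that eluent becomes D2O/MeOD, long-tailed anionic surfactants from the methanol hold can emerge up to about 10 min sooner on this column. Here, however, D2O joins the flow after the separation is finished. Both injections therefore experience identical water/methanol chromatography, and labelling can change masses but not retention. It follows that labelled time equals normal time, apart from any small plumbing delay. Schedule MS/MS at the normal retention times.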